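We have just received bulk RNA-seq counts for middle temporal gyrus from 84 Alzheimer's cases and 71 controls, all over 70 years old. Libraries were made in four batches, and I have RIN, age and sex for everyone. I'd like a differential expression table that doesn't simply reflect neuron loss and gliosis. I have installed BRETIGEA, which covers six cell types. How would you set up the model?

Expect to use five of the six:

`~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`

I have omitted oligodendrocyte progenitors (OPCs). Their score looks as respectable as the others, but in tissue like yours the underlying genes scarcely agree, and changing the selection changes the estimate.

Confirm this before fitting. Build a Pearson correlation matrix for the top 100 markers of each type and take its off-diagonal median. Anticipate roughly 0.1 for OPCs against 0.4–0.8 for the rest, using those figures only for orientation. Then sample 50 markers from each top 500, using 25 from 250 for OPCs, and estimate composition. Do that 100 times and correlate the replicates. Reject a type when its markers disagree and its replicates do too.

Use SVD scores for the accepted types, and fit expression that has had no covariates removed. As a sanity check, cases should score lower for neurons and higher for microglia. Your table will still not establish which cell type a change occurred in.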